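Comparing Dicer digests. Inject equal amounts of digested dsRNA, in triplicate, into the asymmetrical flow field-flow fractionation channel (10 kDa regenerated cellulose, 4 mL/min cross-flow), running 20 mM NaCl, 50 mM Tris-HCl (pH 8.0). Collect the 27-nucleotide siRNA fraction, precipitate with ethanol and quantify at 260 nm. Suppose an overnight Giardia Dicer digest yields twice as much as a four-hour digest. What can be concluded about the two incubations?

Let's first ask whether the siRNA stays in the channel. A 27-base-pair duplex is roughly 17 kDa, not far above the nominal cut-off, and we are pushing it hard against the membrane. However, it is a stiff, strongly charged rod, and regenerated cellulose is slightly negative at pH 8, so repulsion at this modest ionic strength favours retention. We might lose some, but losing most is unlikely.

More importantly, both digests make the same product and meet the same membrane. A shared fractional loss cancels in the ratio. To create our result from equal yields, recovery would have to be twice as good for one digest, and nothing here suggests that. Ethanol precipitation can penalise very dilute samples, but at amounts readily measured by absorbance it is unlikely to create a twofold gap.

The strong cross-flow should also separate siRNA from long substrate, while free nucleotides pass through the membrane and residual enzyme contributes little at 260 nm.

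We can conclude that overnight incubation gives about twice as much recoverable siRNA-sized product, so four hours leaves digestion incomplete under these conditions. Overnight is the better choice for yield, although two time points do not tell us whether it reaches completion.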